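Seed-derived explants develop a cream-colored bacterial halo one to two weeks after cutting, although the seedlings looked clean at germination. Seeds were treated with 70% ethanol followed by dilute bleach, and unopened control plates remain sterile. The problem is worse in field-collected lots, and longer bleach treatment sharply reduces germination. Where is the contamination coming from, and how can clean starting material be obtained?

The likeliest source is bacteria carried inside the seed, either under the coat or as endophytes, where bleach can't reach. They stay sparse in intact seedlings, then multiply on nutrients leaking from cut tissue. Field lots typically carry more, and longer bleaching kills the embryo first.

The other candidate is transfer during cutting, which unopened plates don't test. Make mock cuts and touch the tools to nutrient agar, then separately plate some final rinse water and crushed seedling tissue. Incubate at 25 to 28°C for a week or two. Growth from tissue alone points to internal bacteria. Growth from tools calls for autoclaved instruments and a bead sterilizer, since spores survive ethanol dips.

For the next batch, I would do the following:

1. Start with sound seed from your cleanest lot, and remove the coat if practical.
2. Keep your tolerated bleach time, adding a drop of Tween 20 and agitation to improve contact.
3. Try hot water before bleaching, starting at 50°C for 20 minutes, because heat reaches the interior. Check germination on a small sample first.
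4. Germinate seeds individually, and test a crushed piece of each seedling on tryptic soy agar and in broth. Keep only negatives and retest at the first two subcultures, since plant medium can hide bacteria.
5. Cut explants well away from the root and seed coat, sterilizing tools between seedlings. Label them by donor so you can discard related pieces together.

If too few pass, add Plant Preservative Mixture at 1 to 2 mL/L, or cefotaxime or timentin at about 250 mg/L. These often only suppress bacteria, so confirm cleanliness after two passages without them.

For a valuable lot that stays contaminated, culture meristem tips, or grow a greenhouse generation without overhead watering and take fresh seed aseptically from intact fruits.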